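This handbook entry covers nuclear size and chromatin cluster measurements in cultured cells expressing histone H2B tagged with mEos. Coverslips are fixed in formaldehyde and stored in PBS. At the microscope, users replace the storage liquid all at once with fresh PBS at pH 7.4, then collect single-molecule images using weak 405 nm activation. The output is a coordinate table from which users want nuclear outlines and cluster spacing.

1. Measure outlines and spacing from the drift-corrected coordinates without rescaling, because this exchange keeps the nuclei at neutral pH.
2. Continue replacing the PBS in one step. Fixed nuclei can shrink by roughly 40% in volume when plunged to about pH 3.6, which is why acid-based DNA imaging calls for hours of acidification with glucose oxidase. Here light switches the label, and no acid is involved.
3. Start recording once the stage is stable, and log the buffer and pH so that later readers know the conditions.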